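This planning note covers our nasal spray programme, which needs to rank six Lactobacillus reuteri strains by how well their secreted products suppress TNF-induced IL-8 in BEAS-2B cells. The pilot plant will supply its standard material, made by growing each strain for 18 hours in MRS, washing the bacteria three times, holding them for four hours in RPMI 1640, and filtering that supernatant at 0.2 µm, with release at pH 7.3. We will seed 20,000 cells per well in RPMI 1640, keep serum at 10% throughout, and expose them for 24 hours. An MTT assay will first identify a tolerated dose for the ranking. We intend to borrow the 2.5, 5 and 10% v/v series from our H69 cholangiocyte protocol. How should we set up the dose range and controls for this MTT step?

My first concern is whether a series borrowed from cholangiocytes brings along something airway cells tolerate less well. MRS would be the obvious culprit, but three washes and the transfer into RPMI leave very little. The matching vehicle is therefore RPMI, and an MRS control would test an exposure the cells never receive.

Could fermentation make the material toxic? Release at pH 7.3 deals with acidity. RPMI contains about 11 mM glucose, and this species makes roughly one lactate and at most one ethanol per glucose, so the top dose carries about 11 × 0.10 = 1.1 mM of each at most, which should be harmless. Reuterin production needs glycerol, which RPMI lacks. Peroxide is possible, but dilution into serum should limit it, and any resulting injury is something this screen ought to detect.

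Nutrient depletion should be slight with at least 90% fresh medium. Serum can push BEAS-2B towards a squamous phenotype, but it is constant across strains and doses.

Then I wonder about false reassurance from the dye. Live bacteria reduce MTT, but filtration removes them. Secreted reductants are unlikely to contribute much at these dilutions, and ordinary cell-free blanks will reveal them.

I would therefore keep 2.5, 5 and 10% for all six strains, with 20,000 cells per well, 10% final serum and 24 hours of exposure, using triplicate wells in three independent runs. I would include untreated cells, matching volumes of bacteria-free RPMI held and filtered identically, a detergent-killed control and those blanks. Running the series with and without your TNF dose makes the result apply to the ranking conditions.

I would rank at the highest common dose that keeps every strain at 90% or more of its matched vehicle signal. I am fairly confident that this will be 10%.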